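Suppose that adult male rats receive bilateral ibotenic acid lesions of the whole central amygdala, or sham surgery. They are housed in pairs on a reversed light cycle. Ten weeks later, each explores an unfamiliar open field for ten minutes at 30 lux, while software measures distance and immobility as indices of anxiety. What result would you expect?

Model answer. The lesion permanently removes a mostly inhibitory population, and the outcome is a lack of movement. A circuit left without its restraint can become prone to seizures, which may stop an animal moving both while they last and afterwards.

Here the restraint is central amygdala inhibition of the posterior basolateral amygdala. If these rats seize in the arena, they could look more anxious than they are, or a real fall in anxiety could be hidden. The net result therefore cannot be predicted with confidence.

In male mice, chronic ablation of these GABAergic neurons can cause epilepsy within one to two months, probably through disinhibition, and new surroundings appear to provoke attacks. For chemically lesioned rats this is a suspicion to check. Record synchronized video and EEG in both groups over several home-cage days, the transfer and the test. Examine each immobile bout for spikes, or large discharges followed by flattening. Report seizure incidence, and calculate immobility with and without seizures and their recovery periods before attributing any difference to anxiety.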